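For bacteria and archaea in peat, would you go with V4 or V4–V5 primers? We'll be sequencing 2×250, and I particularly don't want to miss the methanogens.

I'd use V4 with the updated 515F (Parada) and 806R (Apprill) primers. They cover the main methanogen groups, and the roughly 253 bp insert overlaps almost completely at 2×250.

1. Start with 25 to 30 cycles, annealing at 50 °C. Dilute extracts tenfold and add 0.4 mg/mL BSA if humics inhibit.
2. Aim for 50,000 reads per sample and include peat below the water table, since methanogens can be scarce near the surface.
3. Check Methanoregula, Methanoflorens, Methanobacterium, Methanosarcina and Methanothrix coverage in SILVA TestPrime, and include a methanogen DNA control.

V4–V5 (515F-Y/926R) is better if you want slightly finer taxonomy or need to match existing data, but it has less overlap and amplifies more eukaryotic DNA. For detail on rare methanogens, add mcrA amplicons.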